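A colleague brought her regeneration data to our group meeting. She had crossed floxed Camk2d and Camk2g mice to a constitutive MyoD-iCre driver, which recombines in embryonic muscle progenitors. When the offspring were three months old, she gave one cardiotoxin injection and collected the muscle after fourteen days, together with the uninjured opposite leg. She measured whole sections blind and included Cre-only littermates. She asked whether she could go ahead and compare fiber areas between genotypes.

Her design is sound. Leftover CaMKII is a concern when deletion is induced in satellite cells that are already quiescent, where the protein may survive for months. In that case, one injury is used to deplete it and another to test regeneration. Her driver acted before birth, and the many divisions of muscle development will have diluted any earlier protein. She should proceed with the single-injury comparison, using mice as replicates and the opposite legs as baselines, and describe the outcome as an effect of deletion throughout the muscle lineage.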